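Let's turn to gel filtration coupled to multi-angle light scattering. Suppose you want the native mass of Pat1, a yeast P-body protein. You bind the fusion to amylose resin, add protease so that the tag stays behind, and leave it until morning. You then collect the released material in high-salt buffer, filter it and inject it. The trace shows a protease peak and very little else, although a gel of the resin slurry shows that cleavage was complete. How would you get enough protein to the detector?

Traces like this arise when a protein loses its solubility tag, condenses, and is left on the resin or the filter. The instrument sees only what stayed dissolved. More salt is tempting, but Pat1 condensates, like those of Edc3, resist salt and glycerol. A few extra volumes of buffer are unlikely to help either, because these proteins condense below one micromolar.

What dissolves them is arginine, perhaps because it competes for contacts that salt leaves intact. And you must add it early. An hour-old condensate needs less than a day-old one, and aged material may be beyond rescue.

So start again with fresh fusion, keeping most of it tagged. Cleave small portions in solution, at your working concentration, in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Within an hour of seeing droplets, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, holding protein concentration constant. Include high salt and glycerol for comparison.

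Look under the microscope, spin, and run a gel. Divide the cleaved protein's band intensity in the supernatant by its intensity in the same volume of unspun sample. Take the lowest dose that brings you close to one. Don't skip that gel, because the case for arginine rests on images of just a few proteins.

Now check that your protease works at that dose and, if you are using resin, that the tag still binds. Cleave in arginine, and keep it there during filtration and in the running buffer, or the protein may condense again on the column. Establish your detector baselines in that buffer, save all fractions, and inject the same day.

Lastly, remember that dissolved does not mean folded. Check mass, aggregates and ideally binding against protein that never condensed. Repeat at a second arginine concentration that maintains solubility, since arginine may also separate the subunits you hope to count.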